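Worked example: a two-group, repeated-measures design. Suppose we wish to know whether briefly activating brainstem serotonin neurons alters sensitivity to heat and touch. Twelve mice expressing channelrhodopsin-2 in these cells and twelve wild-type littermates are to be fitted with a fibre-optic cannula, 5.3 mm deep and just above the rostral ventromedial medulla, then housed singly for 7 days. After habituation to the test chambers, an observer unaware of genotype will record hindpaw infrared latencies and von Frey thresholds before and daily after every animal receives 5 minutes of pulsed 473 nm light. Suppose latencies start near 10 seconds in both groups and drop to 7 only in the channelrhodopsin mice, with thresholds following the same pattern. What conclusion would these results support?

The informative comparison is the change from baseline in one genotype against the change in the other. Here, latency falls by about 3 seconds, or 30%, in the channelrhodopsin mice and does not fall in their littermates. We would test this as a genotype-by-time interaction, with each mouse as the unit, and do the same for the von Frey thresholds.

Could the implant be responsible? It sits beside a region that modulates pain, and local injury or inflammation might shift sensitivity. However, both groups have the same surgery and recovery, and their postoperative baselines match. To produce this pattern, the injury would have to affect only one genotype and take effect only after the light was delivered. Nothing suggests that, and the steady wild-type values show that the implant is not causing a progressive decline. The same controls account for single housing, repeated testing and illumination itself, while blinding protects the scoring.

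What distinguishes the groups is whether light can drive their serotonin neurons. Shorter latencies and lower thresholds both mean greater sensitivity, so the two measures agree. The results would support the conclusion that briefly activating serotonin neurons in the rostral ventromedial medulla increases sensitivity to heat and touch, an effect that outlasts the five minutes of stimulation.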